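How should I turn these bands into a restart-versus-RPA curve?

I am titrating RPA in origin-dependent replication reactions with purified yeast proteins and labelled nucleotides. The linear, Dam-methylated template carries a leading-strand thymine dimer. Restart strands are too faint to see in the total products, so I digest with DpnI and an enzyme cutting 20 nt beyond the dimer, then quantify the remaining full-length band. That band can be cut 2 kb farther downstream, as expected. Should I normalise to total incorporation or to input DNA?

Bands like yours arise whenever a labelled daughter escapes cleavage at the chosen site. Re-primed daughters escape because the site lies in their gap, but lagging-strand daughters can also survive a cut at 20 nt. Both are duplex 2 kb downstream, so your check cannot distinguish them. No denominator will fix that mixture.

1. Rebuild the template with unique sites for three different duplex-specific enzymes, at roughly 20, 50 and 85 nt beyond the dimer. This spacing matters most. Re-priming gaps can extend past all three, while the farther cuts remove nearly all contaminants.

2. Leave several kilobases beyond the lesion, so daughters unwound without restart run ahead of full-length DNA. Make the expected strands clearly different. With 3 kb from an origin-proximal cut to the lesion and 5 kb beyond, the stalled strand is 3 kb and the restart strand is 5 kb minus the gap.

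3. Replicate with label and without ligase. Cut near the origin to remove variation from scattered start sites, then electroelute full-length DNA from a native gel.

4. Digest aliquots with DpnI plus the nearest enzyme, the nearest two, or all three.

5. Run each on a native gel followed by a denaturing dimension. Within the resistant band, stalled and restart strands identify re-primed daughters. Okazaki fragments of a few hundred nucleotides reveal contaminants.

6. Choose the shortest window that removes the Okazaki signal while keeping both leading-strand products. The suggested distances come from qualitative evidence in one system, and contamination can vary with conditions, so check across your titration and use one window throughout.

7. Confirm that both strands disappear with undamaged template and when an essential origin-firing factor is omitted. Replication-independent labelling also gives full-length signal.

Now plot restart-strand signal relative to total replication, allowing for recovery. Call it a lower bound. Gaps ending before your farthest cut are lost, so an RPA effect could reflect altered gap length as well as altered frequency.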